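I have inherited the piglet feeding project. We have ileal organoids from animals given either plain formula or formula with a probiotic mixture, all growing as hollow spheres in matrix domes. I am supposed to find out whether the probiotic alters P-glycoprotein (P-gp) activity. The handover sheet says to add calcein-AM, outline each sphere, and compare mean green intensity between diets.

What would a brighter sphere tell me? The signal depends on esterases cleaving the dye before P-gp removes it. Microbial colonization can strongly induce carboxylesterases as well as the pump, so the probiotic group could be brighter while pumping harder. These spheres probably face inward too, which puts exported dye inside my outline. I could not even call the direction of the effect.

An inhibitor control would not necessarily rescue me, because faster cleavage also shrinks the inhibited-to-vehicle ratio.

I don't know that induction occurs in these piglets or survives passaging. I will check expression in the cultures and initial hydrolysis rates per unit lysate protein, using them only to flag confounding.

For the real comparison, I will grow each piglet's cells on inserts, confirm polarity and barrier integrity, and follow rhodamine 123, which is already fluorescent, in both directions with and without tariquidar. Permeability is the linear transport rate divided by area and starting donor concentration. I will divide basolateral-to-apical permeability by its reverse and compare the tariquidar-sensitive efflux between diets.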